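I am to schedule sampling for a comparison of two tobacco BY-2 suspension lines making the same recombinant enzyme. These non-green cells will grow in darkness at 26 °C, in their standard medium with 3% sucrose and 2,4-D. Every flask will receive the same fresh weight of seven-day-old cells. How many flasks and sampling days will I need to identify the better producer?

Unequal starting cultures would be the usual worry, but the inocula are matched for weight and age.

I do notice a supplement supplied for growth in an experiment scored on product. The two needn't move together, and a slowly developing loss could make my ranking depend on the sampling day. In illuminated Physcomitrella, 1% sugar can erase most actin5-driven product within three weeks, so there I would omit it and test auxin directly.

That advice depends on the cells being able to live by photosynthesis. Mine can't. Sucrose is their carbon and energy source, and a sugar-free control would only measure starvation.

The standard medium stays, then. I'll run three independent flasks per line, sample on days 3, 5, 7 and 9, and compare the lines at their peaks by enzyme per gram multiplied by fresh weight.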